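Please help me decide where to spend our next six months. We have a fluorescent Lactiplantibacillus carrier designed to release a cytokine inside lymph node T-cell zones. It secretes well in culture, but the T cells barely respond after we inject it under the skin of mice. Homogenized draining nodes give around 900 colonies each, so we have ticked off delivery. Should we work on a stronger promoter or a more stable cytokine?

Choosing either now would treat delivery as proven, and you could spend six months improving a payload that never reaches its target. Counts approaching a thousand can come from bacteria stranded on the capsule or in lymphatics that stay attached during dissection.

First dose another group and divide the animals between plating and histology on the day you need the cytokine to act. Fix and freeze the histology nodes untrimmed, and take longitudinal sections at several depths. At your load, examining a tenth of the tissue should reveal roughly 90 bacteria. Mark the zones with CD3 and B220, add DAPI, and check background against a nonfluorescent carrier. Scan whole sections at about 40×, borders included. For each animal, count intact cells separately in adjacent tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones.

If nearly all are peripheral, work on the carrier or route first, and check another day because location can change. If cultures are positive and a substantial share occupies T-cell zones, expression and stability become sensible things to test.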